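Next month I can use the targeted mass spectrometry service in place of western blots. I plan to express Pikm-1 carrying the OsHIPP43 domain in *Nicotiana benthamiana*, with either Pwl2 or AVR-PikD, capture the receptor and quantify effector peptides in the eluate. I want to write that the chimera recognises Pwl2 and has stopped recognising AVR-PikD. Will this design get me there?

Ordinarily I would equate recovered peptides with recognition, but a pull-down captures association anywhere on the bait, whatever the detector. AVR-PikD comes down with this chimera without activating it or detectably binding the purified OsHIPP43 domain. It even accompanies Pikm-1 with no integrated domain.

So my first run needs that deletion, CC fused to NB-LRR, at matched input. The claim itself needs cell death assays with Pikp-2, including a no-effector patch. I will write "switched" if Pwl2 alone activates the chimera, whatever AVR-PikD peptides turn up.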